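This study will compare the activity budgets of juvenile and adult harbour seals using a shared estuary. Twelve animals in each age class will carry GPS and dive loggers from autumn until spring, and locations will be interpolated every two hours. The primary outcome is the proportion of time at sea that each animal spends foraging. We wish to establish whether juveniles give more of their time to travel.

The conventional analysis pools animals in a two-state hidden Markov model, which can misclassify wide-ranging search as transit. Because this error varies among individuals, an age difference in search scale could appear as a difference in foraging time.

We will therefore compare that model with a pooled alternative comprising focused search, broad search and transit. Intervals with diving below half the possible maximum, and those within location gaps exceeding six hours, will form two additional known states. Each model will use gamma step lengths, wrapped Cauchy angles with mean zero and 25 plausible random starting sets.

Selection will rest on fitted distributions and decoded maps, with BIC as supporting evidence. The third movement state will be accepted if it is spatially coherent and restricts transit to rapid, directed movement. We will also examine whether it links transit to focused search in the transition matrix.

Focused, broad and total search will be reported individually as putative foraging. The age contrast will be estimated under both models, and we will state whether it persists.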